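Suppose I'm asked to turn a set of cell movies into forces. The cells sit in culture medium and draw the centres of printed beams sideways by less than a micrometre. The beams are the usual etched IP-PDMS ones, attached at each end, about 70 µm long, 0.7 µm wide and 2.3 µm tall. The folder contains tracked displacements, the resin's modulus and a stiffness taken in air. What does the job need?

Beams like these measure roughly six times softer in liquid than in air, so the folder's stiffness would exaggerate my forces by that much. I can't rescue this with the modulus, since the immersed beams are still some three to eight times stiffer than models say.

I need to submerge matching beams and measure their stiffness with a calibrated atomic force microscope cantilever, pressing at the centre along the cells' line of pull. Warmth and a couple of days in medium barely shift that value. I'll multiply the tracked displacements by it.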